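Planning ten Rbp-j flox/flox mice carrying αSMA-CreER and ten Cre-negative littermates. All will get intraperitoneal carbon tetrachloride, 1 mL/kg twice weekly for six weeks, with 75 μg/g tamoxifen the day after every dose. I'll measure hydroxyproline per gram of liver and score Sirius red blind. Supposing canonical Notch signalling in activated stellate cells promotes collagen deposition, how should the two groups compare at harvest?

Carbon tetrachloride injures centrilobular hepatocytes, and nearby stellate cells respond by expressing αSMA and making collagen. Tamoxifen should then remove Rbp-j, the transcription factor required for canonical Notch signalling, from those cells in Cre-positive mice. Both groups receive tamoxifen, so its own effects on the liver are shared.

The main concern is that deletion might be too inefficient to reveal an effect. Quiescent stellate cells express little αSMA, and a single early pulse could miss most future scar cells. Here, however, there are twelve pulses, each following an injury. Tamoxifen and its active metabolites persist into the second and third days after injury, when αSMA is strongly induced, and deletion is permanent and inherited by daughter cells. As a rough illustration, deleting both alleles in only 15% of the remaining activated cells per pulse would reach about 60% after six pulses and 85% after twelve. Newly recruited cells and collagen made before deletion will soften the difference, but erasing it would require recombination to be very poor throughout, which is unlikely on this schedule.

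The driver also acts in vascular smooth muscle, where loss of Notch signalling could alter perfusion and hence injury. To reverse the prediction, that would have to worsen damage enough to outweigh reduced collagen production by the main scar-forming cells. This is unlikely when injury is driven chiefly by hepatocyte metabolism of carbon tetrachloride, although it slightly limits attribution to stellate cells alone.

At harvest, the Cre-positive mice should have less hydroxyproline per gram of liver and a smaller Sirius red-positive area, with thinner septa and less bridging than their Cre-negative littermates. Fibrosis should be reduced but still above that of a healthy liver, because deletion follows activation and other signals, including TGF-β, continue to drive collagen deposition.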